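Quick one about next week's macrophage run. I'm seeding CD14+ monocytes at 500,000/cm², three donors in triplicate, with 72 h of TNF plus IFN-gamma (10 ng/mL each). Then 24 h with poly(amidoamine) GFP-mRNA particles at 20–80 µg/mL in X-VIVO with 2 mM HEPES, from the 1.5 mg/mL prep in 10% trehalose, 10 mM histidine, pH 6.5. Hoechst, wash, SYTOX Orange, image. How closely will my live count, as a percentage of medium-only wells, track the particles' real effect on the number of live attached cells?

On the face of it, the percentage should track well. Hoechst-positive, SYTOX-negative nuclei after the wash are the live attached cells, so both death and detachment lower the count, and the medium-only wells go through the same cytokines and handling.

What could undo that is the formulation buffer, which only the treated wells receive. At 80 µg/mL, though, you are diluting the prep about 19-fold, giving roughly 0.5% trehalose (15 mM) and 0.5 mM histidine, with a quarter of that at the lowest dose. Ten percent trehalose is close to isotonic, so osmolality barely moves. That little histidine won't appreciably shift the pH of bicarbonate-buffered medium, and replacing 5% of the medium won't starve anything in 24 hours. Trehalose effects on autophagy are usually sought at around 100 mM, well above your exposure.

So the obvious reading holds. Normalise each donor to its own medium-only wells, and the result should follow the particles' real effect closely, within ordinary well-to-well and donor scatter.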